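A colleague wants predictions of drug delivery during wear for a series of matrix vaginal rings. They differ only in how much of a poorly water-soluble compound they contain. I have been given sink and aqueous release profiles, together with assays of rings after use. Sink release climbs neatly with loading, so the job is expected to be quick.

I can't assume that climb carries over. Less than a millilitre of fluid surrounds the ring, and it may saturate despite absorption, capping delivery above a threshold loading. I'll look for aqueous profiles lying on top of one another, then check whether milligrams lost during wear level off too. That check matters because the supporting evidence is slim.

Each loading then gets its own slowing factor. I'll keep the fitted sink amounts and reduce the rate constants until predicted release at removal equals initial minus residual drug.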